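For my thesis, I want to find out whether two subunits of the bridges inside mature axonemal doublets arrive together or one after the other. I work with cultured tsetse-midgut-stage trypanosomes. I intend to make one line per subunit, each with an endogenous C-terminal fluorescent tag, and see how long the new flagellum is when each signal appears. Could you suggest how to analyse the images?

Expand the design to four lines first, or the order you find could belong to the constructs. These bridges are ponticuli, and in procyclic Trypanosoma brucei two of their subunits mainly label the old flagellum as N-terminal mNeonGreen fusions. Tagging their C-termini disrupts that bias, even at the native locus.

After consulting TrypTag, tag each subunit at each end separately, preserving its own 3′ untranslated region in the N-terminal version. Give all four lines the same fast-maturing fluorophore, such as mNeonGreen. A slower one could push a subunit falsely into second place.

Analyse cells containing two kinetoplasts but a single nucleus. Subtract background, express each flagellum's signal per unit length, and divide the posterior, new flagellum's value by the old one's. Plot this against new flagellum length, and compare the two constructs for each subunit before comparing subunits.

N-terminal fusions can also change timing. Put an order in your thesis only if both ends support it, and if they conflict, use subunit-specific antibodies on untagged cells.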